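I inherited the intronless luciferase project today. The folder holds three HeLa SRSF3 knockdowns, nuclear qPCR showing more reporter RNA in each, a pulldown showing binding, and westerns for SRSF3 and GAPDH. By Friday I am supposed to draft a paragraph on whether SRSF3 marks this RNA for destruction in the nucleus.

I need a wider western first. Depleting SRSF3 in HeLa also lowers the exosome adaptor NEXT, so even a bound RNA might survive simply because decay is weakened. GAPDH cannot tell me that. I will probe all knockdown and control lysates for RBM7, ZCCHC8 and MTR4, plus the core subunit RRP40. The extent of the loss is uncertain, so I will quantify against diluted control. If NEXT is down, or still unmeasured on Friday, my paragraph will say "promotes turnover, directly or indirectly" and name NEXT loss as a possible cause.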